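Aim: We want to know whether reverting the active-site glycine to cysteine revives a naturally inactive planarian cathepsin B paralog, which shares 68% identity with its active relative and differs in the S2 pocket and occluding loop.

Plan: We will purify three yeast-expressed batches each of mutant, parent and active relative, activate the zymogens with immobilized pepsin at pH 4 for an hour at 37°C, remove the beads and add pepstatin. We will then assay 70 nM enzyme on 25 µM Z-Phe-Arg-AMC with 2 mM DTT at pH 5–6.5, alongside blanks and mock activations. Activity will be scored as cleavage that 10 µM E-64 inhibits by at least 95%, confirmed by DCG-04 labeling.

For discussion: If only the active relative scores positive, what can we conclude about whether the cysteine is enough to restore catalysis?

Our active relative shows that the reagents work on an enzyme with its own binding cleft, but the mutant keeps the paralog's S2 pocket and occluding loop. Cleavage of Z-Phe-Arg-AMC depends heavily on phenylalanine fitting into S2, so we could restore a working catalytic cysteine and still see nothing because the substrate binds poorly. E-64 and DCG-04 don't give us an independent check, since both place a leucine in that same pocket. A revived enzyme could miss all three tests for one reason. It could even cleave the substrate and be scored negative because E-64 inhibited it by only 80%.

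Activation may also treat the proteins unequally. The relative can probably finish trimming its own propeptide after pepsin makes the first cuts, whereas a weak mutant might stay blocked. And at 68% identity, the paralog may expose other pepsin sites or tolerate an hour at pH 4 less well. Our nominal 70 nM could then contain very little intact, mature enzyme, and mock activations would not show that through fluorescence alone.

Other explanations are less troubling. Three batches make a single bad preparation unlikely. DTT should keep the new thiol reduced, and our pH range is reasonable for this family. Bead removal and pepstatin deal with pepsin carryover, while the glycine parent controls for yeast proteases that come through purification.

If only the relative scores positive, we can say with confidence that the substitution does not confer detectable activity of the usual cathepsin B kind under these conditions. We could not say that cysteine is insufficient for catalysis. That may well be true, since an inactive paralog is free to accumulate other disabling changes, but altered specificity or failed maturation would give the same result.

We should adopt that narrow reading and make two additions before claiming more. We should run the activated proteins on a gel to confirm that a mature-sized mutant survives. We should also compare mutant and parent on a diverse peptide mixture by mass spectrometry, counting cleavage unique to the mutant whether or not E-64 blocks it.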